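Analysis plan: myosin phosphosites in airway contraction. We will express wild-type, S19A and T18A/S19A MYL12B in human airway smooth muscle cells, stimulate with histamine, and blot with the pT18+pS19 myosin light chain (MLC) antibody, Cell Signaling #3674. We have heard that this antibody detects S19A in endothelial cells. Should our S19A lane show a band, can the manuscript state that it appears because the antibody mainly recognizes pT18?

We can offer that only as a candidate explanation, since the alanine at position 19 could itself be what lets the antibody bind. The effect can be stated outright. On blots of thrombin-stimulated porcine endothelial cells, #3674 detects S19A phosphorylated at T18 alone, although it selects di-phosphorylated MLC in native lysates. In airway cells we expect the same, provided histamine drives T18 phosphorylation, and will check as follows.

We will run all three constructs and an added vector control on ordinary and Phos-tag gels. The ordinary gel merges the phosphorylated forms, whereas Phos-tag orders them upward as zero, one and two phosphates. Parallel membranes will be formaldehyde-fixed and probed in enhancer with #3674 or a total-MLC antibody.

After excluding endogenous bands seen in the vector lane, we will assign an S19A signal to pT18 alone if it sits at the one-phosphate position and is missing from the double mutant. That result would identify the band without settling how it is recognized. We would therefore write, "The antibody detected S19A mono-phosphorylated at T18," and present both explanations as possibilities in the discussion.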